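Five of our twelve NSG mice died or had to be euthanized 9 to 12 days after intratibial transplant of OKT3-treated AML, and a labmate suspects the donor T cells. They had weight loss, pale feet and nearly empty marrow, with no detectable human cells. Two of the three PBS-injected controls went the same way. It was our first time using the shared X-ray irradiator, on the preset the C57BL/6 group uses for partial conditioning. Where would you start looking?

I'd start with the irradiator dose. Pallor and empty marrow at 9 to 12 days is typical of radiation-induced marrow failure. Donor T cells can't explain it, because your PBS controls died too, you found no human cells, and graft-versus-host disease usually takes weeks longer.

NSG mice carry the Prkdc scid mutation, so they repair DNA breaks poorly. Partial conditioning for C57BL/6 mice is often 5 to 6 Gy, whereas NSG mice usually get 1 to 2.5 Gy, and around 4 Gy can kill them. The quickest check is to pull the run log and see what the preset delivers.

If the nominal dose looks reasonable, suspect delivery. A higher shelf, missing filter or different holder can raise the absorbed dose considerably, so ask the facility for dosimetry in your exact setup. Infection is a distant third, more likely a consequence of neutropenia, but culture blood or spleen from any further casualties, especially if you shared a pie cage.

Call the vet about the survivors today, as they may still be near their nadir. Weigh them daily, provide wet food or gel, ask about fluids and antibiotics such as enrofloxacin, and avoid bleeding them for now. Those recovering by weeks three to four may still engraft, but I'd treat their results as pilot data.

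Before using more patient cells, try 1.5 and 2 Gy in three or four mice each, at least eight weeks old and matched for sex, and follow them for four weeks. Then transplant 4 to 24 hours after the tolerated dose, keeping the OKT3 as it is. Save the settings as a labeled NSG program, with the shelf and filter noted.

If you can't get reliable dosimetry, busulfan at 20 to 25 mg/kg intraperitoneally 24 hours beforehand is a good substitute. Aggressive samples often engraft intratibially without any conditioning.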